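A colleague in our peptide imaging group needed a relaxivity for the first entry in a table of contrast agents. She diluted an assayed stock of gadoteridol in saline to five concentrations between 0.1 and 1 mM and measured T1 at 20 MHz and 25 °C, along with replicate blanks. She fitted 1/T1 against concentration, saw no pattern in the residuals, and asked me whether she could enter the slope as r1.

One slope can mislead when a chelate carries a peptide that self-associates, because tumbling then slows and relaxivity rises with concentration. Such probes need r1 calculated point by point over about two decades. Her compound, however, is gadoteridol, a small, hydrophilic chelate with no peptide attached, and it does not appreciably associate in saline at these concentrations. Her linear fit is the right analysis, and a wider series is unnecessary. I told her to enter the slope in mM⁻¹ s⁻¹ with its uncertainty, the medium, the field and the temperature.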